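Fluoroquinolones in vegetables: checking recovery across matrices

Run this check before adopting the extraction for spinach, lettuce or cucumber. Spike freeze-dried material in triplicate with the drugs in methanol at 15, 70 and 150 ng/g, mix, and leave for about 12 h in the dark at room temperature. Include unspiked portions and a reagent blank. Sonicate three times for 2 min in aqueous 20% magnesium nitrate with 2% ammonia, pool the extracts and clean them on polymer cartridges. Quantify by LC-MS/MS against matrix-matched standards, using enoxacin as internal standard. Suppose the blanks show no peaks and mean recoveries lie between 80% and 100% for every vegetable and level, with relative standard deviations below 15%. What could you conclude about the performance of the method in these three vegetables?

The 12 h wait after spiking matters, because drug extracted straight after addition has had little chance to bind and can flatter a method. Could still longer contact lower the recovery? It would take a slow, much tighter form of binding that resists this extractant. Fluoroquinolones bind mainly through charge and metal bridging, which should be largely established overnight as the methanol evaporates. Concentrated magnesium in ammonia competes for just those interactions, and it is applied three times. These drugs are also stable in dry material kept dark, so degradation is unlikely to matter. The overnight spike is a reasonable test of recovery.

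You could conclude that the method has acceptable recovery and repeatability in spinach, lettuce and cucumber from 15 to 150 ng/g dry weight. Average losses are no more than 20%, with no important dependence on vegetable or concentration. The clean blanks show no detectable contamination or interfering peaks, and the matrix-matched standards allow for differences in ion suppression. Adopt the extraction for all three vegetables over this range.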